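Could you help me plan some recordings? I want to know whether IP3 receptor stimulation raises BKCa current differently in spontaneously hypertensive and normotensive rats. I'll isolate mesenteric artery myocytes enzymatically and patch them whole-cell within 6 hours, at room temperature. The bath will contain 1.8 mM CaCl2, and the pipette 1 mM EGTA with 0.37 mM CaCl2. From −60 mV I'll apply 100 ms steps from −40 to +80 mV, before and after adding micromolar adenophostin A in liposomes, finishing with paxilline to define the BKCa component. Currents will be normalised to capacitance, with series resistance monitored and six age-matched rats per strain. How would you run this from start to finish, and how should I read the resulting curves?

My first thought is whether the pipette solution would swallow the signal. At pH 7.2, this mixture gives roughly 100 nM free calcium and leaves about 0.6 mM EGTA unbound. That will blunt global rises, but EGTA is too slow to suppress calcium within tens of nanometres of a release site, so close coupling to BKCa should survive.

I also wonder about the liposomes, since BKCa responds to membrane lipids and a calcium leak would activate it. To mislead me, they would have to produce a change comparable to the agonist's, or act differently between strains. That seems unlikely with brief exposure to dilute neutral phospholipid, and a substantial leak should show in the holding current. Empty liposomes in separate cells would check this and capture rundown too.

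I would digest both strains identically, alternate them across days, and choose relaxed cells. After gigaseal formation and break-in, I would allow about five minutes for dialysis and compensate series resistance, since 2 nA through an uncompensated 5 MΩ costs 10 mV. I would record two stable baseline families, add adenophostin, and follow one test voltage until the response plateaus, taking the full family at a matched time. Finally, I would apply about 1 μM paxilline for several minutes at the holding potential, because it blocks closed channels best. I would subtract the remaining current from both earlier families and average the late part of each step.

I expect outwardly rectifying curves that adenophostin raises, most visibly at positive voltages, and the design can fairly compare that rise. I would plot both the added pA/pF and the fold change, since baselines may differ, and test the strain-by-treatment interaction with cells nested within rats. A smaller rise in hypertensive cells would indicate weaker functional IP3 receptor–BKCa signalling, and a larger one the reverse, without separating physical coupling from receptor abundance or store content.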